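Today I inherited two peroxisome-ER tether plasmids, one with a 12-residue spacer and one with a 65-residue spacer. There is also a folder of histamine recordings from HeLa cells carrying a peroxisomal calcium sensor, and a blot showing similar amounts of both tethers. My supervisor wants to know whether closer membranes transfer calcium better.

That blot can't tell me where the proteins went. Changing the spacer could impair targeting or draw peroxisomes toward the nucleus, and I might mistake either for a spacing effect. I'll measure both and compare cells with similar peroxisomal tether signal and position.

Native contacts could also be covering for a poor construct. I'll run each tether and a non-bridging control with and without ACBD5 depletion, then test across independent transfections whether depletion changes the difference between tethers. Until gaps are measured and the alternatives controlled, I can claim only a construct effect.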